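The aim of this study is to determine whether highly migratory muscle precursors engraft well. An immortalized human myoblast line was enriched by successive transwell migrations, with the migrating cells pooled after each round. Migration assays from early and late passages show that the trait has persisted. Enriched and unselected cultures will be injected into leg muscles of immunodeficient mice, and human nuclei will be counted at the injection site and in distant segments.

**Rationale.** Total human nuclei measure engraftment by the whole culture. Persistent migration does not exclude a large parental-like remainder, which could supply most of the graft. This concern comes from limited tumor evidence, so we will check directly whether it applies to myoblasts.

**Markers.** Before transplantation, we will screen for DNA-content and copy-number differences, profiling any distinct peaks after sorting. If none is usable, we will barcode clones of measured motility and combine them in known proportions.

**Primary analysis.** For each muscle segment, we will calculate the selected population's percentage of human nuclei and subtract its percentage in an aliquot of the injected dose. Segments will be collected unfixed and reported individually, with the mouse as the unit of replication. An independent marker will confirm any assignment based on ploidy.

**Interpretation.** Engraftment and spread will be assigned only to populations detected at that site. Samples that cannot be typed will be reported as having unknown ancestry. Depletion will be read as a competitive disadvantage under these conditions and followed by separate transplantation of purified, reassayed cells.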